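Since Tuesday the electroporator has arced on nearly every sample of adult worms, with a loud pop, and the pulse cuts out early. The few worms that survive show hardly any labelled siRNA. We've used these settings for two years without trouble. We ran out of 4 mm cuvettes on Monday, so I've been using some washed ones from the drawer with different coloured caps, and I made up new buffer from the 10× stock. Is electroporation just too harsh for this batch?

Your worms are probably fine, and my best bet is that the drawer cuvettes have a narrower gap. Cap colour often indicates gap size, and the same voltage across 2 mm gives twice the field strength, or four times across 1 mm. That would explain the arcing and deaths, while the aborted pulse explains the poor uptake. Washed cuvettes can also arc because of salt residue or pitted electrodes, so borrow or order new 4 mm ones.

The other suspect is overly salty buffer from a dilution error. Remake it, making sure any crystals in the stock have dissolved, and compare its conductivity with an old batch if you can.

To tell them apart, check the gap marked on the cuvettes, then pulse Monday's buffer, without worms, in a new 4 mm cuvette. If that arcs, try freshly made buffer. If it doesn't, the drawer cuvettes were to blame. Use your usual volume, tap out bubbles and dry the outside. Should a new cuvette arc even with fresh buffer, check the stored settings and have the holder inspected for scorching.

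If you can't wait, use unused 2 mm cuvettes at half the voltage, with the same pulse length if it's a square wave. Try a few worms first, since adults are easily damaged in the narrower gap, and repeat any experiments done since Tuesday.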